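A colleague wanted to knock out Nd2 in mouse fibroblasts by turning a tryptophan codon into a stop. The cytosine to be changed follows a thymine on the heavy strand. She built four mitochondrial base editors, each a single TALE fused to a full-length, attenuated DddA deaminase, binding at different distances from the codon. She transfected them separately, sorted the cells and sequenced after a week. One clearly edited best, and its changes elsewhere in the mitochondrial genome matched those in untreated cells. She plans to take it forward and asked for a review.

Each of these editors carries its whole deaminase on one TALE, so there are no halves to assign, and her choice can stand.

Assignment matters when the deaminase is split at G1333 between two TALEs. The placement of the halves then influences which strand is edited, and a good site can look poor because they were attached the wrong way round. For a roughly central cytosine, the default in that design is to put the C-terminal half on the TALE recognizing the opposite strand and the N-terminal half on its partner. Her constructs have no reciprocal arrangement of halves that she could have overlooked. Comparing binding positions and keeping the best performer was the right screen.

She also has no reason to lower expression with a ribozyme. That step is useful when editing across the mitochondrial genome rises well above the untreated level. Hers does not, and the change could cost her some editing at the target.

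She should proceed with the chosen editor, checking the stop codon and the rest of the mitochondrial genome in the final cells.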